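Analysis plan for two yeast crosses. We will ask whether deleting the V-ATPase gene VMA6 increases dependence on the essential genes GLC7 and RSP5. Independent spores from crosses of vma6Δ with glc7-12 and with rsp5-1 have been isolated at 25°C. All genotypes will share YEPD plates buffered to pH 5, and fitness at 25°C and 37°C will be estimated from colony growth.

We will not treat the conditional single mutants as no-growth controls, because this medium suppresses both alleles. At 37°C, we predict clear growth of glc7-12 and rsp5-1, and very poor growth of each double mutant. With fitness W scaled to wild type on the same plate, we will calculate W(double) − W(conditional) × W(vma6Δ). Consistently negative values will indicate an interaction. Since evidence for suppression is only qualitative, we will first compare buffered and unbuffered YEPD at both temperatures. Conditional mutants growing on both at 37°C will prompt strain and incubator checks.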